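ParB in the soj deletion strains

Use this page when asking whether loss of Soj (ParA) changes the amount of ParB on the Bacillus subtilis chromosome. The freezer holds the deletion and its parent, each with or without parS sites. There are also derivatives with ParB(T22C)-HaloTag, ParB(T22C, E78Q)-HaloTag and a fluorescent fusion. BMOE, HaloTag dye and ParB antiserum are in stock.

1. Do not score loading by T22C cross-linking. Even with all parS sites, the dimer is barely visible, because much localized ParB apparently has an open gate. Two faint bands cannot show that loading is equal.
2. Leave the E78Q strains in the freezer. Their clamps close largely without parS, so their strong dimer overstates loading.
3. Run ChIP-qPCR on the untagged deletion and parent with the antiserum. This detects DNA association without requiring a closed gate, and avoids the loss of enrichment that tags can cause.
4. Express recovery relative to input for each parS site, its flanks and a far-off locus. Input corrects for locus copy number, and the matching parS-free strains define background.
5. If you need totals, sequence the ChIP material, preferably with a spike-in. Integrate signal above background over the full width of every enriched region, since a lower peak may simply be broader. Record this as relative occupancy.
6. Measure the share of fluorescent ParB in foci, because this check does not depend on antibody recovery.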